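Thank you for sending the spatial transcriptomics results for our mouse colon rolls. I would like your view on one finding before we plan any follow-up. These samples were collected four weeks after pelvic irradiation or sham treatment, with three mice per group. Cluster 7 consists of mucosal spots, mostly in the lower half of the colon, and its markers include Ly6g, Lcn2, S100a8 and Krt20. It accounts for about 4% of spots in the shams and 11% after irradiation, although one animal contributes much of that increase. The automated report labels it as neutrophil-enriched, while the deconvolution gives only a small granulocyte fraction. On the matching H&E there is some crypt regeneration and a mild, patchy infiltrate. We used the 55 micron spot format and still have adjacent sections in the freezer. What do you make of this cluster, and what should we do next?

My best bet is stressed distal surface epithelium, perhaps mixed with a few neutrophils. Distal colonocytes express Ly6g even in healthy mice, which would explain the location and probably the label. Krt20 marks differentiated colonocytes, and injured epithelium can make Lcn2 and S100a8. Still, a 55 micron spot covers several cells, and deconvolution can undercount neutrophils because they contain little RNA. The irradiation effect remains unproven, since one mouse drives much of it.

1. Plot cluster frequency per mouse within the distal colon, with and without that animal.
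2. Overlay the spots on the H&E, checking for erosions, folds and low counts, and see how many actually contain Csf3r or Cxcr2.
3. Stain adjacent sections from all six mice for Ly6G, LCN2 and neutrophil elastase, each with EpCAM and DAPI. Count blind, scoring only elastase-positive, EpCAM-negative cells as neutrophils.

Mostly epithelial Ly6G and LCN2 with sparse neutrophils would justify relabelling the cluster. Dense foci of elastase-positive cells with lobed nuclei would support the automated label.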